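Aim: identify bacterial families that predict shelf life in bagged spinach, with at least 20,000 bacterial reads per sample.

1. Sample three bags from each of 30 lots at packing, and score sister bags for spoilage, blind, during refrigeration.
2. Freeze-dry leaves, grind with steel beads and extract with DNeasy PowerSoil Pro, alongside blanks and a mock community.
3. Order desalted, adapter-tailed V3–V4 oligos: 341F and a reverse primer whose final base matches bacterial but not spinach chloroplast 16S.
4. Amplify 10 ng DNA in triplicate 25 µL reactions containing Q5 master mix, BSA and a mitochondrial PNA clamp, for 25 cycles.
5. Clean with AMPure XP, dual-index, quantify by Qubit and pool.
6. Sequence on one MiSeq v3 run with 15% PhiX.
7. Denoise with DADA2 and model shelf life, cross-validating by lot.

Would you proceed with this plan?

Your read target depends on how much of each library is bacterial. Grinding whole leaves captures both surface and internal bacteria, but also releases chloroplast DNA, whose 16S copies can greatly outnumber theirs at packing. Losses from incomplete lysis concern me less, since PowerSoil Pro includes bead beating and the mock community should expose serious bias. The blanks cover reagent contamination, while the kit and BSA should handle leaf inhibitors.

At amplification, the PNA clamp suppresses mitochondrial templates, but chloroplast exclusion rests on one mismatched base at the reverse primer's 3′ end. That works only if the polymerase stalls there. Q5 has a proofreading exonuclease that removes mismatched terminal bases, and ordinary desalted oligos have no protection against it. The enzyme can therefore trim the primer on chloroplast DNA and extend it normally, giving products that amplify efficiently in later cycles. Findings on this are mixed, however, and not every lab sees chloroplast amplification return with a proofreading enzyme.

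Nothing downstream repairs this. Chloroplast amplicons are too similar in size for AMPure to remove, Qubit counts them as library, and discarding their sequences after DADA2 cannot recover the spent capacity. A purely bacterial mock would look fine throughout. As a rough estimate, the run will give 150,000 to 200,000 usable reads for each of 90 samples, so you need about 10 to 13 percent to be bacterial. With chloroplast discrimination lost, you could get a few percent or less, and the cleanest lots would be sampled most poorly, potentially distorting the shelf life model.

I would not proceed as written, because I am fairly confident that chloroplast reads would put your target at serious risk. Order the reverse primer with phosphorothioate bonds at its last three or so 3′ linkages, so that Q5 cannot readily remove the discriminating base. Then, because protection may be incomplete, sequence a few real spinach extracts shallowly to confirm that the bacterial fraction exceeds roughly 15 percent before committing the full set.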